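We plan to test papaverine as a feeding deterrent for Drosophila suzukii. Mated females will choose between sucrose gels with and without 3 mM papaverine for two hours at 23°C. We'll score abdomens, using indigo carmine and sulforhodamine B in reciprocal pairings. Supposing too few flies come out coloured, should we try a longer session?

You are inferring meals from a tracer exposed to your deterrent, and a test condition can erase a signal while the activity behind it continues. Yeast deprived of glucose can lose green reporter fluorescence but keep red, probably from internal acidity, with no difference in promoter activity.

In the standard fly assay, papaverine somehow makes indigo carmine less visible over time. I suspect the same in yours. Hidden meals would lower participation and flatter your deterrent, and extra time might worsen that.

First change to fixed colours: sulforhodamine B (0.5 mg/mL) with papaverine and indigo carmine (0.25 mg/mL) in plain sucrose, testing dye preference separately. To check my suspicion, age both dyes with and without papaverine for your full storage and feeding time, and dissect flies given each food alone.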